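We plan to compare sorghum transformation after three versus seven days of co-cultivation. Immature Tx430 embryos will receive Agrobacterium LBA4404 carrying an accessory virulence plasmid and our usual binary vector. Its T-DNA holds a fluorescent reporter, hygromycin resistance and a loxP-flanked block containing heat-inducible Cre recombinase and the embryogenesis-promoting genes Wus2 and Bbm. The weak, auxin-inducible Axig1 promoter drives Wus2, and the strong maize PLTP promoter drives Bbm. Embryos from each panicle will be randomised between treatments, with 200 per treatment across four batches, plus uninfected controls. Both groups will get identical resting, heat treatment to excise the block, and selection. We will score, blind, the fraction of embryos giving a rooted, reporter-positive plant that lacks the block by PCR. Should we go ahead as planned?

The comparison asks which co-cultivation period yields more usable plants per starting embryo. A flaw would have to distort that count or leave both treatments unable to produce plants.

Seven days could allow more Agrobacterium overgrowth and tissue browning, to which sorghum is known to be prone. Such losses would be a real cost of the longer treatment, however, and the starting-embryo denominator captures them. The seven-day tissue will also be four days older at heat treatment, with longer exposure to Wus2 and Bbm. That prevents attributing any gain solely to T-DNA delivery, but it is part of the protocol being compared.

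Continued expression of the morphogenic genes could inflate embryo formation while impairing regeneration. These promoters are generally used to limit such side effects, the block is excised, and only rooted plants lacking it count. Abundant but useless growth therefore earns no credit. Premature excision through leaky Cre expression is possible, but would likewise appear as a real difference in yield.

Transient fluorescence might favour the longer infection if scored early, but it should be long gone in a rooted plant that has passed hygromycin selection. The reporter and resistance gene lie outside the loxP sites, so excision leaves both available. Requiring fluorescence also guards against untransformed escapes passing the PCR test simply because they never had the block. Multiple shoots from one embryo cannot inflate the result, since each embryo counts once.

Donor condition often has a large effect on sorghum transformation, and randomising within panicles across four batches spreads it over both treatments. With 200 embryos each and efficiencies near 20%, the standard error of the difference is about four percentage points before any variation in the effect between batches. A difference of roughly twelve points should be detectable, which is adequate for a practical choice of protocol. Tx430 is known to respond well to this kind of system, so failure in both groups is unlikely.

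None of these objections undermines the comparison, and confidence in the design is high. The experiment should go ahead as planned.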